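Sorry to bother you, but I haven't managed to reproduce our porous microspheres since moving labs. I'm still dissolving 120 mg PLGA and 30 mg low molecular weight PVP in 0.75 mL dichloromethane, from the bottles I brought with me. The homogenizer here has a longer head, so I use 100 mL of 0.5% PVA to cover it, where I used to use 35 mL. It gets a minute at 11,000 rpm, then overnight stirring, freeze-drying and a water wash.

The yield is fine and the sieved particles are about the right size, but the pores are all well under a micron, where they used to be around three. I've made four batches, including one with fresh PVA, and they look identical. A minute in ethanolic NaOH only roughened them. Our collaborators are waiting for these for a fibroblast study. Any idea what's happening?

The larger PVA volume is almost certainly the cause. It took your oil-to-water ratio from about 2.1% to 0.75% v/v, and formulations like yours give micron-scale pores only in a narrow window, around 2 to 2.5%. Water dissolves roughly 1 to 1.5 mL of dichloromethane per 100 mL, so your old bath saturated and the droplets probably stayed liquid while the PVP and water domains grew. The new bath can absorb all 0.75 mL, hardening the particles while the pores are still tiny. Don't overcorrect, because pores shrink again from about 3%, perhaps as PVP escapes before the droplets harden.

Any of these should restore the old conditions, in my order of preference:

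1. Go back to 35 mL in a tall, narrow vessel that covers the head. Transfer it to a beaker like your old one for overnight stirring.
2. If you need 100 mL, scale everything to match, using 345 mg PLGA, 86 mg PVP and 2.15 mL dichloromethane.
3. To save polymer, shake 65 mL of PVA solution with about 2 mL dichloromethane in a glass bottle, venting carefully. Let it settle, decant it off the excess solvent and combine it with 35 mL of ordinary PVA solution just before use. This is less certain, since it restores the saturation but not the ratio.

Run one of these beside your current recipe, and look at a drop of each on a glass slide five minutes after homogenizing. The corrected batch should still contain liquid droplets, while the current one should already be firm. Confirm by SEM, including a few cut particles, and check the size, since a different head gives different shear at the same rpm.

If the pores only partly recover, the new hood may be removing solvent faster, so cover the beaker loosely with foil for the first two or three hours and match your old bath temperature. Different mixing and evaporation may also shift the window, so compare 1.5, 2, 2.5 and 3% oil. After that, try 40 to 45 mg PVP at the best ratio. Skip the NaOH, which can widen pores but won't reliably rescue a wrong ratio.

As a fallback, emulsify about 0.2 mL of fresh 1 to 5% ammonium bicarbonate into the polymer solution before adding it to the PVA. This usually gives open pores, but they may be larger than before, so check that would suit your collaborators.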